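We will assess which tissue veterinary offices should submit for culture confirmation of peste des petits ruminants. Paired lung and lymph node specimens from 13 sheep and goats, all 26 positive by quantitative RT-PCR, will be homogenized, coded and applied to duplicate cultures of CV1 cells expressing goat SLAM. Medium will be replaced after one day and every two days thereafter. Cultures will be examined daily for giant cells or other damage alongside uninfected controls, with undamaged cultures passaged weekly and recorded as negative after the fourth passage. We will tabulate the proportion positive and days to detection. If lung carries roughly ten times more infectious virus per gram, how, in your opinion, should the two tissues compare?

My first question is whether an infected culture could look healthy and be scored negative. That can happen in cells lacking a good receptor, but goat SLAM lets this virus both enter efficiently and fuse neighbouring cells. The glycoproteins needed for spread also make the giant cells, so I would rarely expect productive infection to stay invisible through daily inspection and four passages. It would have to happen often, and preferentially with lung, to reverse the comparison.

I also wonder about homogenate toxicity being counted as damage, since uninfected controls wouldn't reveal it. However, the first medium change limits exposure, and early toxic rounding looks different from expanding syncytia, so I doubt it would alter the ranking.

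I therefore expect lung to turn positive sooner and in at least as many animals. A tenfold head start is roughly one round of replication, perhaps a day or two. If both tissues contain ample viable virus, the proportions may be similar and the advantage will be mainly speed. Where virus is scarce, lung should succeed more often, and some PCR-positive specimens may yield nothing because RNA outlasts infectivity. On that assumption, I would ask offices to submit lung.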